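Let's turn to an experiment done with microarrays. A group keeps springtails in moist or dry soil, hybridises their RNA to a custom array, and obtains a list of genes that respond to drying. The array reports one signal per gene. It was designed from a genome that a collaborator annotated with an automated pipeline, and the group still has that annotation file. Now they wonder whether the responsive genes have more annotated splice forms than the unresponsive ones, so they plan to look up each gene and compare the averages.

Check whether the annotation's counts hit a ceiling before you average anything, and if they do, handle the genes at that ceiling separately. The array has no say in these numbers. They come from software, and software may stop keeping transcripts after a certain number.

So first, take the entire annotation, including genes with no probe, count each gene's distinct transcripts, and write out the frequency of every count. Second, read the bottom of that table. If it peters out into a few stragglers, you can keep everyone. But suppose it stops dead at five, with a crowd of genes there. Now you suspect that five means five or more. It is only a suspicion, so ask for the pipeline settings, or see whether long reads or another annotation give those genes more.

Why does it matter? Your average is missing the proportion of genes at five times the average number of forms they lost. The file tells you the proportion and is silent about the loss. The group with the most splice forms generally suffers most, so a real difference can fade.

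Third, stop your histogram at five and mark that bar as open-ended. Fourth, choose a background that had a chance of being called responsive, meaning genes on the array that passed the same signal filters. Fifth, tell your reader what proportion of each group sits at five.

Sixth, take those genes out of both groups when you calculate means, while leaving them in the array analysis. Have you repaired the means? No, you have lowered them again, with no assurance of less bias. You have simply made a clear statement about genes with one to four transcripts.

Seventh, do a Wilcoxon test by permutation, swapping labels among genes with similar expression. Run it without the fives, and again with the fives tied at the top. If the two disagree, report that uncertain counts decide the answer. And remember that neither version tells you how many forms the animal really makes.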